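A few tens of nanolitres of tracer, injected into a young mouse's descending tracts, label many cortical neurons but almost none of the earliest born. If unlabelled cells are assigned to another class, the apparent birth order can reverse. More mice injected in the same way would repeat the error.

Cells given several plasmids at once often express only some of them, and nobody knows why. One marker overcounts the fully expressing cells, so experiments must be sized from the fraction positive for everything. In both cases, fewer targets are reached than the design supposes.

Worked case

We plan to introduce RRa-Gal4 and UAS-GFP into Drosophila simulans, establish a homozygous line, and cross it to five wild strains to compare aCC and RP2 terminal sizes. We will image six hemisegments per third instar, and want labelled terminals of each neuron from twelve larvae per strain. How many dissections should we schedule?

The tempting answer, sixty, assumes that every animal supplies both cell types. Replication makes up for occasional random misses, but hardly helps when one subtype is consistently skipped. RP2 could be the untraced cohort, and a green larva the cell with only one marker on. We might finish with half the data, or mistake missing label for missing branches.

In D. melanogaster third instars, one RRa driver-GFP chromosome can label only aCC, on muscle 1, while two add RP2, on muscles 2, 9 and 10. Results are mixed across labs, and in another species this is only a suspicion.

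Budget the outcross as aCC-only until a pilot shows otherwise. Stain one-copy and two-copy larvae for GFP and HRP, and score each muscle. If RP2 needs two copies, allow generations to backcross the driver into each strain and make it homozygous. Then divide twelve by the fraction of those larvae with both neurons labelled to get the dissections per strain.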